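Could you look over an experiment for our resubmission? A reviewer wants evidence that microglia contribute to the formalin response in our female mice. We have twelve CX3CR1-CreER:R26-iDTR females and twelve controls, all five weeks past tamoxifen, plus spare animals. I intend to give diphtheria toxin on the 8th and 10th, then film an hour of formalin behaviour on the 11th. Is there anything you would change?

Move the formalin injection and filming to the 13th. Even five weeks after tamoxifen, expect the toxin to ablate macrophages in the dorsal root ganglia. These cells can support pain, so a deficit on the 11th would probably have two possible causes. Three days after the last dose, their numbers should be restored while spinal microglia are still mostly missing.

1. Use your spares to confirm this in your females, since the timing has a narrow evidence base. Take about six per point, before toxin and two, three and four days afterwards.
2. Quantify Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Settle on the first day when ganglia and skin are near 100% of control and cord remains well below.
3. Check that rotarod scores and baseline heat and touch thresholds match toxin-treated controls.
4. After filming, repeat all three stains on the filmed mice. This is your evidence of selectivity for the reviewer. A smaller second phase with a normal first can follow macrophage depletion too.

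In your reply, acknowledge that the ablation includes brain microglia.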